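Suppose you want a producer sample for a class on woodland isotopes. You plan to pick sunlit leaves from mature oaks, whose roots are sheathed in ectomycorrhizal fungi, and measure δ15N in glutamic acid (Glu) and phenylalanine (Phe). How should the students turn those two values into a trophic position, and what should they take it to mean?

Start with how the values arise. A C3 plant's metabolism leaves Phe heavier than Glu, conventionally by 8.4‰, although species vary. At the base of the food chain, then, Glu − Phe is about −8.4‰.

Each animal feeding step raises Glu by about 8‰ and Phe by about 0.4‰, adding 7.6‰ to the difference. At trophic position TP, this gives Glu − Phe = −8.4 + 7.6 × (TP − 1). Rearranging yields:

TP = 1 + (Glu − Phe + 8.4)/7.6.

Anything added equally to both amino acids drops out. That matters for plants living wholly on fungi, which carry around 10‰ extra in each and still score about 1 or less. Their enrichment shows when each amino acid is compared with that of nearby autotrophs.

A mature oak has fungal partners, but it is a known C3 autotroph, the kind of organism with which the derivation began. Phe well above Glu is normal for it. Have the students apply the equation and read a value near 1 as a producer.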